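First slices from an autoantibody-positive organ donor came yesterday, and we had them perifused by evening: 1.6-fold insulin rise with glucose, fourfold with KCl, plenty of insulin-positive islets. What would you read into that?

I wouldn't read disease into it yet. A 1.6-fold rise is low, but even slices from healthy donors often respond weakly to glucose just after cutting or shipping, and a few hours of washing doesn't seem to restore them. The KCl response and staining show that beta cells are present and can release insulin. Impaired glucose sensing could give the same pattern, but this run can't separate that from handling stress.

- Repeat about 24 hours after arrival if you have slices left, and again at 48, since recovery time after shipping is uncertain. Keep them well oxygenated, ideally on gas-permeable dishes, in medium with about 5.5 mM glucose and trypsin inhibitor. Wash for 60 to 90 minutes at 3 mM, then use the same steps, ideally in three chambers. Recovery would point to handling, and the rested run would be your baseline.
- Look at absolute secretion, because a high or still-falling baseline suggests leakage or incomplete washout and shrinks both ratios.
- Ask the supplier for this donor's perifusion results. A good response before shipping would largely settle it, even if you have no tissue left. A weak one on cutting day wouldn't.
- Check the autoantibody number, HbA1c, C-peptide and intensive care history. A single autoantibody is much weaker evidence of early diabetes than two or more.

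If rested slices stay weak while autoantibody-negative donors handled identically respond well, a real defect becomes plausible for this donor. Fix the perifused slices for insulin, CD3 and HLA class I staining to look for accompanying immune changes.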